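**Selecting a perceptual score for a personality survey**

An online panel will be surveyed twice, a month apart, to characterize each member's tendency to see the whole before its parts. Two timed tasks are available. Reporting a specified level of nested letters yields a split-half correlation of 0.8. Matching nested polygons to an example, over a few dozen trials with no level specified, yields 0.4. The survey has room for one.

Choose the polygons, because task design predicts repeatability better than these coefficients do. Bias measured under instructions to attend to a level is consistent within a sitting but drifts between sittings, leaving retest correlations of about 0.3-0.4. Spontaneous matching bias seems to persist, and even its timed version can retest near 0.7. Do not treat the polygons' 0.4, corrected or otherwise, as a maximum, since so few trials estimate it loosely. Because the timed matching evidence is sparse, first test a pilot group twice and correlate their scores.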